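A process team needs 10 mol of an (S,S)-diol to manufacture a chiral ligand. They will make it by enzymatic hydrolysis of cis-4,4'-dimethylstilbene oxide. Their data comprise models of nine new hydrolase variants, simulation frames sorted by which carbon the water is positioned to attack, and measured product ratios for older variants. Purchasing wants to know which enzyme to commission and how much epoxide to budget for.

**1. Can the sorted frames support the budget?**

No. The budget depends on enantioselectivity, and with aryl groups on the reacting carbons, frame counts may predict the major product no better than chance. The deciding clashes and ring conjugation seem to arise only at the transition state, beyond the reach of additional classical sampling.

**2. How should the enzyme be chosen?**

Build a 300–350 atom cluster of each active site with substrate and water. Optimize the reactant and both transition states with B3LYP-D3(BJ)/6-31G(d,p). Add zero-point and SMD corrections (dielectric constant 4) to 6-311+G(2d,2p) single-point energies. Seek a manageable barrier and a large positive transition-state gap, ΔΔE = E(unwanted) − E(wanted). Evidence for this approach is slim, so first confirm it on older variants of both preferences.

**3. How much epoxide is needed?**

Estimate ee ≈ tanh(ΔΔE/2RT). The wanted fraction is (1 + ee)/2, so budget 20/(1 + ee) mol before conversion and purification losses. Recalculate with the gap lowered by 5 kJ/mol, remembering that errors can be larger, and measure ee before buying in bulk.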